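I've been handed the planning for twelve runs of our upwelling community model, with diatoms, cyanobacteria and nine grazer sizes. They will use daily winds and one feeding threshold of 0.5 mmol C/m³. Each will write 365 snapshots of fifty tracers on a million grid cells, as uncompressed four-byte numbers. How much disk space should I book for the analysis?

The one threshold catches my eye, because identical shelter for unequal competitors can decide which prevails. In these models it can put tiny cells on top and diatoms at the bottom, probably by sparing the best nutrient competitors from grazing. That may well happen in these runs.

To affect my booking, though, the biomass values would have to change the file sizes. Without compression, a nearly empty diatom field occupies exactly as much space as a bloom. Ordinary multiplication is enough: each snapshot takes 200 MB, each run 73 GB, and all twelve 876 GB. I'll book 1 TB.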